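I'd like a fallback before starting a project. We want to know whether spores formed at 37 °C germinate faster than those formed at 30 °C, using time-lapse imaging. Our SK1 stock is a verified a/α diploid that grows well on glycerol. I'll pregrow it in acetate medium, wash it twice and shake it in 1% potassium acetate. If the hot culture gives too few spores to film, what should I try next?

Poor sporulation usually raises fears of a haploid or a petite, but your verified diploid respires, so we can leave those aside.

I would look instead at the fact that you are carrying an everyday protocol out to an extreme. When that fails, people tend to soften the extreme and keep the protocol. But the failure belongs to the two together, and changing the protocol may be enough.

In your case, softening would mean dropping a few degrees or applying heat for only a few hours. You might get spores, but they wouldn't be the ones your question concerns, and you would come away believing that 37 °C is beyond this strain.

It isn't, so keep the temperature and move to solid medium. SK1 at 37 °C yields only a scattering of asci in liquid, whereas most cells sporulate on plates. No one has established why, and since the pregrowth differs too, change both. I would do so from the outset.

Skip the acetate pregrowth and grow three colonies overnight in 5 mL YPD each at 30 °C. Resuspend each pellet in 450 µL sterile water and spread 150 µL on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Leave them ten days, as earlier harvests are untested. Make your 30 °C spores on the same plates and schedule, so that a difference in germination can't be put down to the method.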